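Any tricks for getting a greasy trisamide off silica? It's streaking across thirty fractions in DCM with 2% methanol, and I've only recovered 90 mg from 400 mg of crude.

It is probably aggregating and sticking through hydrogen bonds, so keep the column, as more product may still be on it.

1. Flush with 10% methanol in chloroform, then THF. If necessary, extract the silica with warm chloroform/methanol and filter.
2. Check the crude NMR to see how much product you should expect, and run a 2D TLC for decomposition.
3. Next time, dry load on Celite and use a short column with chloroform/methanol or toluene/THF, whichever gives the tighter TLC spot. Add 1% triethylamine if the compound is basic or acid sensitive.

You may be able to skip silica altogether. Dissolve 20 mg of crude in minimal warm chloroform, drip it into ten volumes of cold methanol or acetonitrile, and centrifuge.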